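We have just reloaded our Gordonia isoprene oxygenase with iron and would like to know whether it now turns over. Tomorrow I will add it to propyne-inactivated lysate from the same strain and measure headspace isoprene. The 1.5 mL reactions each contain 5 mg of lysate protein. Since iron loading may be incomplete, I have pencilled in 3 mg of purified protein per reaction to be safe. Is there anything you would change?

Use 0.5 mg instead, which is 0.1 mg per mg of lysate protein, and bracket it with 0.125, 0.25 and 1 mg. Compensating with extra protein can backfire, because surplus oxygenase seems to occupy the few partner molecules the lysate provides. Rescue can already vanish at around 1.25 mg in your reactions, so 3 mg could disguise a successful reloading. This ratio is only a rough guide. Check it by plotting the rate above inactivated lysate against dose, and judge your preparation from the part that climbs proportionally.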